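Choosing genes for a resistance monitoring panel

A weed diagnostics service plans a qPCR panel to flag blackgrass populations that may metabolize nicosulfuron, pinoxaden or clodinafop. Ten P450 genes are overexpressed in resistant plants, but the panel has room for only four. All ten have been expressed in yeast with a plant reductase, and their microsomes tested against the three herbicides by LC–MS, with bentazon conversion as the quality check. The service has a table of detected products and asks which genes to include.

The usual approach is to choose the genes with the most positive entries, which wrongly treats every blank as inactivity. Microsomes can miss pinoxaden and clodinafop oxidation that intact yeast reveal, so the panel could omit relevant genes. Neither bentazon conversion nor confirmed expression removes this risk.

Repair the table before selecting from it. For each herbicide, ask whether an enzyme known to oxidize that compound gave product in microsomes. Where none did, mark the blanks as unresolved. Incubate the corresponding induced strains with the herbicide for 24 hours, together with an empty-vector culture, and examine the supernatants by LC–MS. Include a same-substrate positive control wherever one is available.

For nicosulfuron, retain NADPH-supplemented microsomes and validate them with maize CYP81A9. Moving the entire screen into cultures could hide this activity.

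Count a gene as capable of oxidation if either format yields confirmed product above its controls, and label unvalidated blanks as unknown. Then choose four genes that cover the herbicides. Culture signals are not specific activities and should not be ranked against microsomal rates. Each marker's link to resistance still needs checking in plants.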